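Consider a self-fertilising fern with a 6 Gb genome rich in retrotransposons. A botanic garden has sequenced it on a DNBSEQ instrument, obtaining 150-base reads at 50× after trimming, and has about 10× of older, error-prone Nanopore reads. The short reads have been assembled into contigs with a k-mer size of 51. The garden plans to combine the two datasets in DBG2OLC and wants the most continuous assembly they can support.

The right input follows from how contigs acquire their depth.

A read of length L contains L − k + 1 k-mers. At trimmed coverage C, unique sequence therefore has a k-mer depth near D = C × (L − k + 1)/L. Here D is 50 × 100/150, or about 33. When n copies of a repeat collapse into one contig, their reads pile up to about nD. Sequencing errors seldom recur, so contigs built from them lie far below D.

DBG2OLC rewrites each long read as a list of the contigs it matches and infers overlaps from shared entries. That inference is sound when a contig represents one locus. A contig at nD links n different loci, an erroneous one represents none, and a tiny one has too few k-mers to be recognised reliably in a noisy read. None of this depends on the instrument.

Including everything thus adds misleading evidence. Removing a contig, however, leaves its sequence in the long reads. It follows that discarding most contigs, even over a third of their bases, can produce a longer and more continuous assembly.

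This gives the procedure:

1. Plot depth against length for unscaffolded contigs, and take the actual D from where the long ones gather.
2. Retain those exceeding about 300 bp between 0.5D and 1.5D, roughly 17 to 50 here, adjusting to the visible band.
3. Assemble with Nanopore reads of at least 1 kb, beginning with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. New contigs mean new lists, so use `LD 0`.
4. Run an otherwise identical unfiltered control, then vary the cutoffs, comparing N50 alongside total length. The argument does not predict the gain, and practical evidence is sparse.
5. Compute consensus with the same anchors and polish with the DNBSEQ reads.
6. Look for misjoins and duplication using BUSCO and the pairing, depth and insert sizes of remapped reads. Expect many repeats to stay unassembled.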